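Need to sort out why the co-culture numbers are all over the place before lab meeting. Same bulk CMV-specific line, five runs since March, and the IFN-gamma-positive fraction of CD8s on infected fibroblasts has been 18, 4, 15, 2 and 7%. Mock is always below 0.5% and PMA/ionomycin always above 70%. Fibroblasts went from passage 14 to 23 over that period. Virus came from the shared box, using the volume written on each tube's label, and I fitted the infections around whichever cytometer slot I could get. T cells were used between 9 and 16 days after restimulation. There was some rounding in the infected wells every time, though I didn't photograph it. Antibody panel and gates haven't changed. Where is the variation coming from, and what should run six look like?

My best bet is inconsistent infection, in both dose and duration. Shared tubes can differ in strain, titre and thaw history, and following cytometer slots probably changed how far HLA class I downregulation had progressed. Next comes T cell timing, since PMA/ionomycin bypasses the receptor and hides changes in antigen sensitivity. Fibroblast ageing is less likely, given the zigzag.

Before lab meeting, plot the five results against hours post infection, virus strain and batch, and days since restimulation, treating any pattern as a lead. If your line mainly sees pp65 on HLA-A2, it may respond well to pp65-rich AD169 but poorly to a clinical-like strain such as TB40 by day two. This varies between labs, so if your tubes differed in strain, test them side by side.

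For run six, titre one stock on your fibroblasts and use single-use aliquots. Thaw early-passage cells, infect at an MOI of 3, and fix the interval, say 24 hours, or whatever your best runs used. Add T cells 12 days after restimulation at 1:1 for six hours, with brefeldin A after the first. Fix and refrigerate the stained cells so the booking no longer dictates timing.

Run triplicates, keep your controls, add fibroblasts pulsed with a limiting dose of CMV peptide, and stain spare infected wells for IE-1 and class I. Across repeats, varying IE-1 implicates the virus, while varying peptide responses point to the T cells, in which case freeze one large batch and rest a vial overnight per run. If both hold steady, compare 24, 48 and 72 hour infections side by side.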